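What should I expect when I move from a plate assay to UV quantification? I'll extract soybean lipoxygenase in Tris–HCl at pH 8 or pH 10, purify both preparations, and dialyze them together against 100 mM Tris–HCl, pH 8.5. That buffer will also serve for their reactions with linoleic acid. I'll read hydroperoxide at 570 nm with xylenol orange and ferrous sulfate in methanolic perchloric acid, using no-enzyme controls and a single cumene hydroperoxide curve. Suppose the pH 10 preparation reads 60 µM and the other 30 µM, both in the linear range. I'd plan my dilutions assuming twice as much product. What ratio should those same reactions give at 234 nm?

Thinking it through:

The two methods count different features. Xylenol orange reports iron oxidized by hydroperoxide, whereas 234 nm reports the conjugated diene. Linoleate hydroperoxide carries one of each, so the ratio should transfer unless the preparations differ in color yield or in what they make.

Cumene hydroperoxide need not give the same color per mole as a fatty acid hydroperoxide. That could shift both absolute concentrations, but a common factor cancels in the ratio. Could the extraction pH carry through and alter the acidity of the color reagent? After dialysis together and reaction in the same buffer, both samples bring the same Tris at the same pH, so I can dismiss that. Purification and dialysis also make unequal carryover of small reductants or chelators unlikely.

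Extraction at different pH values might recover different isozyme mixtures, changing the proportions of 9- and 13-hydroperoxide. Both are secondary allylic hydroperoxides with nearly the same diene absorbance, however, and I have no firm reason to expect a large difference in their iron response. Secondary conversion could separate the readouts, but ketodienes absorb mainly near 280 nm and lack the hydroperoxide, so they largely drop out of both. Nothing described suggests substantial formation of hydroxy dienes, which would register only in the UV. The no-enzyme controls cover substrate autoxidation, and both readings are in the linear range.

I therefore expect about 2 to 1 at 234 nm, with the pH 10 preparation higher, and I am reasonably confident of that for the same reaction time. Taking an extinction coefficient near 25,000 per molar per centimeter, the nominal concentrations correspond to blank-corrected absorbances of about 1.5 and 0.75 in a 1 cm cell, although the cumene calibration makes those less certain than their ratio. Go ahead with the dilutions as planned.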